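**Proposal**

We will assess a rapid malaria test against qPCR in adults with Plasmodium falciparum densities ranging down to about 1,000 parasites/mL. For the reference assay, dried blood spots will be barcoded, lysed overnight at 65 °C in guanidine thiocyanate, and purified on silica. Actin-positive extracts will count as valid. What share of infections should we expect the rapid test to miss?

**Review**

The reference method assumes that the most exhaustive treatment recovers the most. Many processes instead do best at moderate intensity and deteriorate beyond it. When yeast gene arrays are expanded by nicking both flanks, two powerful nicks can achieve less than an unequal pair, possibly because coincident breaks defeat repair.

The counterpart here is the all-night lysis. If it removes light infections from the reference results, both methods will call those people negative. The rapid test will appear to miss fewer infections than it really does, so I would not trust the estimate.

Under these conditions, overnight lysis can make low-density parasite DNA undetectable, by an unknown mechanism. Human DNA recovery improves meanwhile, so the validity rule would pass the failed extracts. Please specify one hour of shaking at 65 °C and immediate purification, leaving spots dry if work must wait. Optimise on parasite Ct, and make each batch's validity depend on a clean blank and a detected low-density positive spot.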